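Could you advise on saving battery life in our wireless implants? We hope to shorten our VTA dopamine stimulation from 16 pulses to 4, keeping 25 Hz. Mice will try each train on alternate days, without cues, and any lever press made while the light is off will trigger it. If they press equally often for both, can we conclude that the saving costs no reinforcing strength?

You would be judging a reduced input under the easiest possible conditions. Wherever a fraction of the input can drive the whole response, a substantial cut looks harmless. Worm biologists meet this when detergent washes out the nuclear lining normally in partly defective mutants, possibly because a little loosening is enough. A second measurement exposes the defect.

Your freely available lever resembles that detergent test. Both trains can produce similar rates, probably because the mice cannot press much faster, so you might adopt a reward that fails in harder tasks.

Repeat the comparison with a 1 s lockout after train offset, which can drop 4 pulses to floor levels while 16 maintain pressing. Count presses, since the schedule caps trains earned. Findings vary between labs, with mice sometimes faltering at 3 s and rats persisting at 20 s, so check 0, 1 and 3 s yourself. Pilot 5–10 presses per reward as well, bearing in mind that ratios can abolish responding and that their support comes from frequency comparisons in rats.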